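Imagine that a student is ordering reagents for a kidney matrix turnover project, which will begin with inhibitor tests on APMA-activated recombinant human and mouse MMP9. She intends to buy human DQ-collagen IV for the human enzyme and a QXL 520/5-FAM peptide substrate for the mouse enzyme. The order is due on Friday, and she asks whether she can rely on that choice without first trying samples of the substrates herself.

**Can she order without a trial?**

Yes. Mouse MMP9 cleaves this peptide, and human MMP9 digests the collagen at 1 nM.

**Why not buy collagen IV for both?**

She should expect no usable collagen IV signal from 1 nM mouse enzyme, even if it cleaves peptide. A flat trace could make her discard active stock.

**How should she run the mouse assay?**

She should start with 0.15 nM enzyme and 20 µM peptide at 37°C, read at 494/521 nm, and subtract the no-enzyme slope from the linear reaction slope. She can place the order as planned.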